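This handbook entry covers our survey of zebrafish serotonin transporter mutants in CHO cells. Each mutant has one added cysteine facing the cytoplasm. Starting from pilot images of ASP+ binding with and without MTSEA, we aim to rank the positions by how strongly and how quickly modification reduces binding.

1. Quantify ASP+ at the plasma membrane, subtracting signal that persists with saturating fluoxetine. Uptake cannot serve because detergent collapses it.

2. Before ranking anything, test five-minute exposures to 1 μM through 5 mM MTSEA at digitonin doses from zero to past 25 μg/mL, then wash. Though nominally permeant, even millimolar MTSEA may miss many transporters, making a sensitive position look tolerant.

3. Normalize to detergent-matched cells without MTSEA, so that detergent damage is not scored as modification.

4. Take the smallest dose at which inhibition is maximal and membrane binding survives. This choice matters most, because limited entry understates both effect and rate. Doses from other cell lines are only starting points.

5. Treat the parent construct identically, because native cysteines may react. Its rate should be much lower.

6. Record an effect as partial only when it plateaus with both digitonin and MTSEA. Otherwise, unmodified protein could explain the remainder.

7. Rank rates using k = ln(2)/(t × IC50), with seconds and molar units, now that entry no longer inflates IC50.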